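An immunologist would expect equal attractant inside and outside a collagen droplet to leave cells without direction. They can nevertheless creep outward, possibly because collagen captures attractant and creates a gradient. Subtracting this movement understates directed migration. In general, constructing a control can introduce some of the effect under study.

**Worked case.**

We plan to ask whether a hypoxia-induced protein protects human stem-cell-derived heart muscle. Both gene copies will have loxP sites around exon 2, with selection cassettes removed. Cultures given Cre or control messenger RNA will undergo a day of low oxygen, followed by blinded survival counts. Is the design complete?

Here too, the sole baseline has been manipulated, and whatever that contributes in the treatment's direction disappears on subtraction. The loxP sites, like the added attractant, might be active. If they lower expression, a protective protein could seem dispensable.

Most floxed alleles behave, but mouse Atf4 allele MGI:4360510 is reported null without Cre because its cassette disrupts the first splice donor. Removing a cassette need not repair such damage.

Add a validation step. Sequence every insertion junction, then compare protein in Cre-free floxed and unedited parental cells under low oxygen. Proceed if they match and Cre abolishes the protein. Partial expression calls for parental controls throughout; none calls for a new allele.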